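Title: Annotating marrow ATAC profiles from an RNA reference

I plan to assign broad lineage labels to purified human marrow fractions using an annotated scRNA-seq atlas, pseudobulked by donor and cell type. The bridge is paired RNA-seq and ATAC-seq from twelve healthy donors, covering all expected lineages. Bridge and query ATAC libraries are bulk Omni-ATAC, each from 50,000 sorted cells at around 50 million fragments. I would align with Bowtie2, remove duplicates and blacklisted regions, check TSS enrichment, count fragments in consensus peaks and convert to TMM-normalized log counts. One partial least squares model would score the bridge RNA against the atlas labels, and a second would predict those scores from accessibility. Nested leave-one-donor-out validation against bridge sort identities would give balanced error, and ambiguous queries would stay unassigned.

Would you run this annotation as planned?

Fragment counts reflect where the transposase could reach DNA, averaged over the sorted cells, so I want to know what besides lineage could shape that pattern. Dying cells and variable digestion can alter background, and granulocytic fractions can give weaker libraries. However, Omni-ATAC, the TSS check and normalization address much of this, and broad marrow lineages differ at thousands of sites. With 50,000 cells and around 50 million fragments, sparse sampling should not conceal those differences.

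Next I wonder whether the model crosses a measurement gap it was never trained on. The accessibility model learns from bulk Omni-ATAC and is applied to the same assay at the same input and depth, so that transfer is well matched. The atlas and bridge RNA may differ in capture and gene length bias, but pseudobulking makes them more comparable, and any serious mislabelling would appear as disagreement with the sort identities. Promoters that are open without being expressed are also little threat, because the paired samples teach the relationship directly.

What would I see if accessibility carried no transferable lineage information? Partial least squares could still fit the training samples, given so many peaks, but performance on withheld donors would fall towards chance. The nested design would reveal that, and sort identities provide an answer independent of the RNA scores. Balanced error also stops common lineages from hiding failure in rare ones.

Finally, a mixture or an unfamiliar cell type could receive a misleading label. The queries are purified, though, and the bridge covers every expected lineage. Progenitors with chromatin primed for several fates may score between classes, which is what the unassigned category is for. That would trouble me more if the aim were fine developmental staging.

I would run the annotation as planned. I am fairly confident that the risk of systematic mislabelling is low for broad lineages, because the training and query libraries match and the validation tests the same prediction you intend to make.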